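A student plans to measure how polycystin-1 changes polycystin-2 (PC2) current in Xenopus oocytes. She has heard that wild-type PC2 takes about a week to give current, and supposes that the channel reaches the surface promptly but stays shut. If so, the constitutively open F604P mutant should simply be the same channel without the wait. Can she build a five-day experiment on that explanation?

**Is her explanation a safe foundation?**

No. The delay is real, since a dose that works on day 7 gives nothing detectable on days 3–5, but its cause is unknown.

**Would F604P give the same answer?**

It would not. Polycystin-1 with an engineered immunoglobulin kappa signal peptide roughly doubles wild-type current and surface expression. With F604P, it lowers inward current and leaves surface expression unchanged. The mutation is probably responsible, although the mutant is given at a third of the dose, so expression load or subunit ratio could contribute.

**What should she do?**

She should inject 90 ng of wild-type mRNA, with and without the engineered polycystin-1, and shake the oocytes continuously for seven days. She also needs water-injected cells and cells given wild-type plus dominant-negative D643K mRNA at 1:1. Under two-electrode voltage clamp, current counts as PC2 when it exceeds that of same-age water controls and D643K suppresses it. She should drop the five-day plan and record wild type on day 7.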